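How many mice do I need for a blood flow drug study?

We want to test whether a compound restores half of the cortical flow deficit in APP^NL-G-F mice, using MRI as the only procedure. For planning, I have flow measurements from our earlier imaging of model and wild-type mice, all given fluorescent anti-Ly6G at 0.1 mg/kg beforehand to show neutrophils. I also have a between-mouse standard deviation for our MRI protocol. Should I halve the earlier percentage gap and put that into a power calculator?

Check that gap first, because your earlier model mice may already have been partly treated. Even labelling amounts of anti-Ly6G can increase their flow, probably by making neutrophils adhere less. Wild-types have little stalling to relieve, so injecting everyone doesn't balance things. Your MRI mice will get no antibody and may have a larger deficit.

Use pre-injection or antibody-free measurements if you have any. Otherwise, record both genotypes at the same age before and after your dose, over the original imaging period, with vehicle controls for drift. You need your own check because low-dose evidence is scarce and findings vary between labs.

Estimate the untreated deficit as D = 1 − (1 − d)(1 + w)/(1 + a), where d is your earlier fractional gap and a and w are the fractional antibody responses in model and control mice. Compare D with the new baseline gap.

For 80% power at two-sided 5% significance, you need roughly 16s²/(D/2)² mice per group, with s being the standard deviation as a fraction of wild-type flow. Repeat this across D's uncertainty range. Underestimating the deficit by half would quadruple your animal order.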